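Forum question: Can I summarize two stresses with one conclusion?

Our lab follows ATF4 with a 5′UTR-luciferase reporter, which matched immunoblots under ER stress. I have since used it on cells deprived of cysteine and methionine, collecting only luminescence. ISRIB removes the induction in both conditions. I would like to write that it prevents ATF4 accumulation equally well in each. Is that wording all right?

Best answer: Not yet. This deprivation induces the reporter weakly, and ISRIB can erase that rise while only partly reducing ATF4 protein, however well the assays matched under ER stress.

For each stress, collect blots and luminescence simultaneously from stressed and unstressed cells, with and without ISRIB. Calculate (stressed − stressed with ISRIB)/(stressed − unstressed) separately for each readout, checking that the denominator clearly exceeds replicate noise. Report both, and let the blot decide claims about accumulation. The gap's size is not established, so measure it in your cells.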